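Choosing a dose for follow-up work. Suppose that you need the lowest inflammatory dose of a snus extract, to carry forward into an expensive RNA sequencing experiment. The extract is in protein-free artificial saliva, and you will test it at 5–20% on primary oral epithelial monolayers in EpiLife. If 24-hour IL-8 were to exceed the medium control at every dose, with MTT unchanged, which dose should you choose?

Titrate snus-free saliva before choosing any dose. Across this range, the vehicle alone produces a climbing IL-8 response in these cells, topping out near 15-fold with no viability loss, so you could end up sequencing a response to saliva.

If you can, repeat the dose finding in 3D EpiOral, where saliva brings no consistent IL-8 increase. Base the combination of model, recipe and percentage on blanks for all planned readouts, including transcripts of interest. With saliva equalized across treatments, take forward the lowest dose that reproducibly exceeds its blank, and sequence that blank too.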